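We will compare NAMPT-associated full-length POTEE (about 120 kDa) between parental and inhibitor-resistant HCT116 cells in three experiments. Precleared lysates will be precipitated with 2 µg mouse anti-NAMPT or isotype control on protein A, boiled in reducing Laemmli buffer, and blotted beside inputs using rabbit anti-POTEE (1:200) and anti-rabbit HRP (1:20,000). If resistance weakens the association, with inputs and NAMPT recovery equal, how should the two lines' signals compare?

A POTEE molecule bound to NAMPT is first diluted at lysis, then spends hours in cold lysate and passes through several washes. If it lets go during a wash, it is unlikely to rebind, so only part of the original complex reaches the gel. Both lines undergo the same handling, however, and a less stable complex should lose at least as much along the way. Dissociation could exaggerate the difference, but it would obscure the direction only if the parental signal also fell to the isotype background, which would be evident on the blot.

On boiling in reducing buffer, POTEE is released and unfolds. The complex no longer needs to survive, because the amount of POTEE in the tube already records the association. Alongside it are up to 2 µg of mouse antibody, probably a large excess, so even slight cross-reactivity of the anti-rabbit secondary could produce bands resembling forms of POTEE. Reduction, though, separates that antibody into chains of about 50 and 25 kDa, which run far ahead of the 120 kDa target. To interfere, substantial antibody would have to escape reduction and also be recognised by a highly diluted secondary against another species. That combination is unlikely, and it should also show in the isotype lane. Any faint chain bands therefore have no bearing on full-length POTEE.

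If resistance weakens the association, the resistant cells should give a fainter 120 kDa POTEE band in the NAMPT precipitate than the parental cells, with little or nothing at that position in either isotype control. With equal inputs and NAMPT recovery, the lower ratio of POTEE to precipitated NAMPT can be read as less NAMPT-associated POTEE in the resistant line.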